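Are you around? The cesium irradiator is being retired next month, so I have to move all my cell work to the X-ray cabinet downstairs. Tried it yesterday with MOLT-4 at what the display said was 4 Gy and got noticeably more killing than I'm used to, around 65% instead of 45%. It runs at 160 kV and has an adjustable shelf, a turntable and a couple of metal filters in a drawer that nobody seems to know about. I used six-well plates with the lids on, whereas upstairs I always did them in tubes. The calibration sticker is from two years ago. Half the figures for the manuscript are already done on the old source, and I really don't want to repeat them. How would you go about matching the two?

I'd sort out filtration and dosimetry, then run one bridging experiment, which should let you keep your figures. If no filter was fitted, soft X-rays are the likeliest culprit, and the displayed dose may assume a different filter and shelf. Even at equal dose, 160 kV X-rays are somewhat more damaging than cesium gamma rays.

Ask the manufacturer which filter the calibration assumes, often 0.3 to 0.5 mm copper. Have a medical physicist or radiation safety measure the dose at the sample position with an ion chamber or calibrated film. Then fix the shelf height, vessel and medium depth, and keep samples at the same radius with the turntable running.

Before the cesium goes, irradiate one batch of MOLT-4 on both machines at 0, 1, 2, 3, 4 and 6 Gy, on three separate days. Use your old tubes in both and plate afterwards, adding a six-well arm downstairs to see whether the vessel matters. Read off the X-ray dose that matches 4 Gy cesium, then confirm one key treatment effect there. Other cell lines need their own comparison.

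Report the source and measured dose for each figure, with the comparison as a supplement. Book cesium time now, too, because finishing the manuscript's essential experiments upstairs is your best fallback if the curves don't match.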